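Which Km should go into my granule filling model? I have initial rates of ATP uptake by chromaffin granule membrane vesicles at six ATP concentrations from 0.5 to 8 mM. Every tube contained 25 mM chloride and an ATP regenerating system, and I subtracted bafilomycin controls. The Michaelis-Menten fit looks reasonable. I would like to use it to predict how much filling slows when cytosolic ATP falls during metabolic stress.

Best answer: Your fit gives an apparent Km that applies only at 25 mM chloride. Chloride first stimulates and then inhibits this uptake, and the turning point moves upward with ATP. Your lowest ATP points are therefore well into inhibition, while the highest sit nearer their optimum. Part of what looks like substrate dependence is relief from that inhibition.

Check your ingredients before collecting more rates. Phosphoenolpyruvate, phosphate and sulfate all depress transport, so regenerate with creatine phosphate and creatine kinase, and use acetate for magnesium and salt replacement.

Then cross your six ATP levels with chloride at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM, keeping matched blanks. Describe the peak positions with optimal chloride = a + b × [ATP]. For the model, interpolate rates from this grid at the cytosolic chloride you assume, staying within the measured range.

Don't represent the falling limb as simple voltage loss, because much of the potential persists after uptake stops. You can verify that with oxonol V. This behavior is known from isolated bovine vesicles, so predictions for cells remain provisional.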